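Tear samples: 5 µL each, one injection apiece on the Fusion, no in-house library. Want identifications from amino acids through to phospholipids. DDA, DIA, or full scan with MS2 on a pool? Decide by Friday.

Go with full scan on each sample and DDA on a pool. Each single injection then gives well-sampled peaks, while repeated pool injections provide clean spectra for public libraries. DIA is harder to interpret without your own library.

Take 1 µL from each tear sample for the pool. Extract the remainder with about 36 µL of cold 1:1 methanol and acetonitrile containing labelled standards, centrifuge, and transfer to low-volume inserts. Treat the pool proportionally. Inject 2 to 5 µL onto amide or zwitterionic HILIC with 10 mM ammonium formate or acetate, running from about 95 to 50% acetonitrile. HILIC retains both amino acids and phospholipids, although the lipids separate mainly by class. Wax and cholesteryl esters would need reversed phase.

Scan roughly m/z 70 to 1000 at 60,000 resolution. Use polarity switching if a trial gives at least ten points per peak in each polarity, and otherwise stay positive. Run three to five DDA injections of the pool per polarity, excluding previously fragmented ions each time, with MS2 at 15,000 to 30,000 and stepped HCD at 20, 35 and 50%. Reserve enough pool for a QC every eight samples.

On a Fusion, HCD fragments above roughly five times the MS2 first mass can be poorly detected, so set it by precursor size. Try m/z 50 for precursors below 250, keeping the small amino acid fragments, 85 up to 600, and about 150 for heavier lipids. The limit may not hold on your instrument, so first compare a phospholipid's heavy fragment intensities at all three starts.

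The weakness is that pooling dilutes compounds found in only a few samples. Separate pools for each study group help. If individual oddities matter most, or extra pool injections aren't allowed, use single-polarity DDA on every sample with a one-second cycle instead.

Process in MS-DIAL against MassBank, MoNA and its built-in lipid library. Treat matches as putative, and report lipids by sum composition unless fragments establish the chains. An inexpensive amino acid mix will confirm that end of the range.

Before Friday, try the whole procedure on spare tears and a blank collection device, since strips and capillaries can contribute substantial background. If the signal is weak, reduce the extraction volume before committing the real samples.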